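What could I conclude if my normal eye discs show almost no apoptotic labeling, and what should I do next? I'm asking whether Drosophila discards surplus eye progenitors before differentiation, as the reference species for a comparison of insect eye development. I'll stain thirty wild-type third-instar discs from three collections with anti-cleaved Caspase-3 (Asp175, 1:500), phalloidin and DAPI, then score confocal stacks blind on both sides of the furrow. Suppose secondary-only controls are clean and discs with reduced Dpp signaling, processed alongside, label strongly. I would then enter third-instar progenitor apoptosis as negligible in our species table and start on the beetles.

Thirty discs from three collections, scored blind on both sides of the furrow, make unlucky sampling or observer bias an unlikely explanation for sparse labeling. Clean secondary-only controls address false positives, though the proposed table entry depends on excluding false negatives.

The discs with reduced Dpp signaling help, because they show that fixation, penetration and imaging work. But they show it where death is abundant and caspase activation may be intense or prolonged. Normal culling could involve scattered cells that label weakly and are quickly cleared. A reagent could detect the first condition beautifully and miss much of the second.

That concerns me with this antibody in particular. It was raised against a human caspase-3 peptide and works in flies through cross-reaction, with a signal that reflects Dronc-dependent epitopes rather than one defined effector. Its sensitivity to low physiological death cannot be assumed. DAPI might reveal pyknotic nuclei, but small basal fragments are easy to overlook in such crowded tissue, and more discs would not overcome a detection threshold.

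There is also the gap between a snapshot and a total. If a dying cell were visible for one hour, labeling just 0.5% of progenitors at any moment would correspond to losing roughly a fifth over two days. Those numbers are only illustrative, but they show why modest undercounting matters, especially in the species against which every other will be read.

For now I could conclude only that this antibody detects little apoptosis in normal third-instar discs. Before starting the beetles, I would stain one further set with an antibody against cleaved Dcp-1, the fly's own effector caspase, counting through the full epithelial depth as a fraction of progenitors ahead of the furrow. If that reveals a reproducible dying population, I would enter apoptosis as present, with its measured frequency. If it too is nearly blank, I would enter it as rarely detected by two markers, with an upper bound on the labeled fraction, and move on.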